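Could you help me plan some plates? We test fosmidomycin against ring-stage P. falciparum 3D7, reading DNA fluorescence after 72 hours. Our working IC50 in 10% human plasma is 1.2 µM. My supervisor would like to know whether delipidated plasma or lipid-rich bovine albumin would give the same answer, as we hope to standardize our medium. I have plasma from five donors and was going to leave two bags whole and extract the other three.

Divide all five bags instead, so that donor differences cannot hide the effect, and plan for about 0.4 µM after extraction. At 10%, plasma already gives drug-treated parasites a useful outside source of prenols, most likely geranylgeraniol. Depleting it makes fosmidomycin about three times as potent, although that estimate is provisional.

Dialyze the extracted portions to clear the solvent. Supplement their medium with palmitate (30 µM), oleate (30 µM) and cholesterol (6 µM), which support growth without replacing prenols.

Pilot twofold steps from 0.025 to 6.4 µM for delipidated plasma and 0.075 to 19.2 µM for whole plasma, in the same run. Widen either range if a plateau is missing. Calculate ln(whole IC50/delipidated IC50) per donor, average, and exponentiate.

Give albumin its own curves, with and without 5 µM geranylgeraniol, to confirm salvage. Allow for a rise of around fifteenfold with the supplement.

Neither replacement medium eliminates salvage. The albumin contains geranylgeraniol, and extracted cultures may get prenols from leftover lipid or erythrocytes. For that baseline, borrow a prenol kinase knockout and extend its dilutions well over tenfold lower. It should show no rescue and little delipidation shift. If it shifts as much as 3D7, suspect another cause, such as solvent carryover.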